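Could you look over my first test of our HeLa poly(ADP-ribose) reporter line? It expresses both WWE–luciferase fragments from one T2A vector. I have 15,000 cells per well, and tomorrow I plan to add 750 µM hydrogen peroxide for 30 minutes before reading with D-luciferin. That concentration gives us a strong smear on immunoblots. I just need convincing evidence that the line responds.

Use far less peroxide, because your blotting dose will probably suppress luminescence and make a functional line seem broken.

1. Aim for 25–50 µM. That guidance comes from osteosarcoma cells, so bracket it in HeLa by halving from 200 down to about 3 µM.
2. Keep your 30 minutes, and give identical treatments to a matched line carrying the binding-defective WWE mutation R163A when you can.
3. Express each line's average as a multiple of its vehicle average.
4. Adopt a dose below the peak that brightens only the sensor. Dimming in both lines signals assay interference.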